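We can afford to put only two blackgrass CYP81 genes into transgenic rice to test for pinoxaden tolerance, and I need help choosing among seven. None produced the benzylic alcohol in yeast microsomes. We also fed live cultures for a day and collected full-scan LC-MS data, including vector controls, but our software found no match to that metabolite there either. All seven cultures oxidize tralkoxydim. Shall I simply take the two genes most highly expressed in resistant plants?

Hold off on ranking by expression, because your culture files may already show which enzymes attack pinoxaden. A day in yeast can take the alcohol all the way to the carboxylic acid. That last step is effectively irreversible, so reductases cannot be relied on to leave any alcohol for your software.

1. Search all seven for the acid at [M+H]+ 347.160, which is 29.974 above de-esterified pinoxaden. Enzymes that are silent in microsomes can still yield it in cells.
2. Inspect the traces by eye, including 331.165 for the aldehyde and 333.181 for the alcohol. The acid peak may be hundreds of times smaller than your tralkoxydim product.
3. Require a signal above the vector controls, then verify its identity by MS/MS or a standard.
4. Shortlist genes with confirmed product, and set aside only those negative in both assays. Use expression in resistant plants to choose within the shortlist, since culture peak areas are not specific activities.

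When you analyze the rice, keep looking for the alcohol, as the acid need not dominate in plants.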